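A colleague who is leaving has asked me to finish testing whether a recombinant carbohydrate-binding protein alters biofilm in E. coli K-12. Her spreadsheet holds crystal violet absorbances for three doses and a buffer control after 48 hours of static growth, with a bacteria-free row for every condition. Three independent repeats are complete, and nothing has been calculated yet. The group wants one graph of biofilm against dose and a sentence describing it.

That bacteria-free row invites a dose-by-dose subtraction, but I should think about what it would do. Suppose sterile staining rises with dose, while little of that background survives in cultures. I would be taking ever larger numbers away from an unchanged biofilm and drawing a convincing inhibition curve. Nobody has shown that this protein's background is equal with and without cells, so I can't justify separate blanks.

Instead, every culture on a plate gets the same blank, sterile medium with buffer. For each dose I'll calculate treated minus buffer culture and assess that difference across repeats. A second panel will show interference, meaning sterile protein minus sterile buffer, on the same scale.

Before either panel, I want the raw values plotted. Do untreated cultures rise clearly above the blank? Does any sterile protein group outstain its culture? That would show the backgrounds differ, and clipping negative results would only hide it.

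If the culture curve is flat, my sentence will report no detectable change in staining and disclose the interference. A rise smaller than the interference will need microscopy.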